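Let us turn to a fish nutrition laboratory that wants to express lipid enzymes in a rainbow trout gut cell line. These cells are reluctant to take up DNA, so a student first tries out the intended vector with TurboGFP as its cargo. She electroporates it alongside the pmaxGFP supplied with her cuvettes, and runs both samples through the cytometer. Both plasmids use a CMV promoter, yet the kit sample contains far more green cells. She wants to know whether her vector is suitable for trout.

Ask yourselves what the cytometer counted. It counted cells bright enough to stand out from autofluorescence, and that depends on the protein they make. Replacing pmaxGFP's aggregating GFP with its nonaggregating relative TurboGFP can lower both brightness and percent positive with no change in delivery. Her vector may be perfectly good.

The step that matters most is to put one identical reporter into both vectors. She should clone her TurboGFP, with its translation start context, into the kit backbone in place of the original GFP.

Second, she matches its position. The first gene of a bicistronic message gives roughly two-thirds of the expression of a gene on its own, and a gene behind an IRES gives about a third as much as the first.

Third, she transfects the trout cells with equimolar amounts of her vector, A, the recloned control, B, and the original control, C. A nonfluorescent plasmid sets the gate. She repeats this on separate days, because reagent, passaging and density can move results twofold.

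Fourth, she takes ratios within each day, for both percentage and intensity. A/B is the vector effect, and B/C is the reporter effect. Her original comparison, A/C, was these two multiplied together.

Fifth, she reads the pattern. If A matches B and both trail C, the insert explains the gap. If A trails B, she tests the promoter and intron first.

Finally, she inspects the histograms. Where positives merge into the negative peak, the percentage is sensitive to brightness. Any claim about delivery needs its own measurement, such as plasmid qPCR on isolated nuclei.

The evidence for this reporter effect is narrow, and stable aggregates are only a plausible explanation. She cannot borrow a correction factor for trout, but her own B/C will tell her how large the effect is.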